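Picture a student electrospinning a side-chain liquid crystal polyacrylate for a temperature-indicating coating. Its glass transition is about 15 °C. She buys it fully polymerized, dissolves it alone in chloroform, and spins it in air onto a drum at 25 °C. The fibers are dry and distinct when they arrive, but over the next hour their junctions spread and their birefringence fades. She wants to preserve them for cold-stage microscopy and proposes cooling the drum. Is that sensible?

Ask what will hold these fibers in place. With soft acrylate oligomers photocuring in air, the answer is crosslinking, and a collector near 50 °C can help by bringing gelation forward. Her material, however, is already polymerized and has no curing reaction to accelerate. Heat would only make it flow and relax faster. So her instinct is right. She should cool the drum well below the glass transition, use dry air to prevent condensation, and keep the mat cold until she has imaged it.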